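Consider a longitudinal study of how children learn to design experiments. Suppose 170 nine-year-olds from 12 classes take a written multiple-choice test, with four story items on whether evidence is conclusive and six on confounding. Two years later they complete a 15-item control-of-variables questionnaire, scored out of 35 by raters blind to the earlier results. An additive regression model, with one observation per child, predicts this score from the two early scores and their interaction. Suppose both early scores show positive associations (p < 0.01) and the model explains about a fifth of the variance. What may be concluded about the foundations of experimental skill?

I picture a nine-year-old working through this test. She reads a story, holds its details in mind and chooses an answer. Two years later, after more schooling, she reads further problems and reasons about which variables to hold constant. She is unlikely to remember particular answers, and the raters don't know her earlier score, so the link probably reflects something lasting in her.

That something could partly be reading ability or general reasoning, which help on both occasions. I would expect these to account for some of the association. To explain all of it, they would have to account for what each early score predicts beyond the other. That is possible with short, noisy scales, so it limits claims about a specific cause, but it leaves the prediction intact. The confounding items also resemble the later task, so their contribution may largely be continuity in one skill. The contribution of the conclusiveness items is the more interesting one.

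She also shares a teacher with about thirteen other participants, so the observations aren't fully independent. If class accounts for roughly 10 to 20 percent of the variation in both predictors and residuals, standard errors would grow by roughly 5 to 25 percent. That would generally leave results below 0.01 significant at 0.05, and a class random effect would check it.

I would conclude that recognising conclusive evidence and understanding confounding at nine each predict control-of-variables performance at eleven, allowing for the other. With the interaction included, I would read those associations at typical values of the other score, using centred predictors. A fifth of the variance is a meaningful, moderate amount for ten items across two years. The result supports both as early precursors of experimental skill, without showing that they are necessary for it, that they are independent of general ability, or that teaching them would improve it.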